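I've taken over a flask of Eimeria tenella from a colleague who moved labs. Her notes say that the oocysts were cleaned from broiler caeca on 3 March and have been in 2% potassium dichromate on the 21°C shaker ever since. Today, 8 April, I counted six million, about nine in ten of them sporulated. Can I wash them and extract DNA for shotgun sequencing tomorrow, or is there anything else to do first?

Yes, extract tomorrow. The time to hold off is when oocysts have just been harvested or have only just sporulated. At that stage nearly all the reads can come from something other than the parasite, probably host and bacterial DNA that takes weeks to decay. Your dates show that this flask has already spent five weeks in dichromate at room temperature, which is the usual remedy. Whether longer storage helps is unknown, so there is no established reason to delay.

Wash out the dichromate, and bleach if that is your routine. Break the oocysts with 0.5 mm glass beads, beginning with three bursts of 30 seconds, and purify the DNA as normal. Six million sporulated oocysts contain around 3 µg, which gives you a ceiling to compare with your yield.

For the order, depth is reads × trimmed length × nuclear mapped fraction ÷ 53 Mb. A shallow pilot will give you the fraction, which can be well below one even in stored material. Without a pilot, allow about 15 million reads for roughly 9×.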